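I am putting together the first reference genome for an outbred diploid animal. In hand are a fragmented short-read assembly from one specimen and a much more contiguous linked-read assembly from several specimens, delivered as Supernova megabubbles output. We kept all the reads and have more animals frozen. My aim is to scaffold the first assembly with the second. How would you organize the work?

Replace the guide before you join anything. Megabubbles output lists both versions of each phased region, and a scaffolder that imports guide sequence can build those alleles into separate loci. The most redundant input therefore predicts the outcome. Even with clean contigs, many or most complete BUSCOs may end up falsely duplicated while contiguity appears to improve.

Make a linked-read library from one frozen animal, export its assembly in pseudohap2 style, and keep one pseudo-haplotype. Simply re-exporting the pool is an untested remedy.

Next, find out whether that pseudo-haplotype retains extra allelic copies. Run BUSCO, map the animal's reads to look for stretches at half depth, and compare assembly length with a k-mer estimate from the same reads, leaving out scaffolds under 250 bp. If duplication, depth and excess length point to haplotigs, apply Purge Haplotigs and repeat the checks. Keep duplicates that read depth supports.

Only then should you scaffold. Run BUSCO on each intermediate and on the eventual annotation, with one isoform per locus, because genome-mode scores can understate the redundancy.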